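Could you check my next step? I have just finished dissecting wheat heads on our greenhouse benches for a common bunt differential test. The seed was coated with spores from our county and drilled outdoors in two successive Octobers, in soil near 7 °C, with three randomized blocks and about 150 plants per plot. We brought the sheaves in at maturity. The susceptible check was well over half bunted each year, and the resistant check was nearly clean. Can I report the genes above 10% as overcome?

Yes, provided they exceed it in both years. That cutoff becomes misleading when inoculated seedlings spend many weeks in constant cold and then grow indoors, where some resistances that work on farms can fail. Your plants were infected, overwintered, and matured in the field. The greenhouse was simply where you counted them, so the usual reading applies.

For each plot, calculate 100 × bunted heads / total heads, including any head with even one bunted spikelet. Summarize each line across blocks, keeping the two seasons separate. Your susceptible check shows enough disease pressure for the low scores to be believable.

Report a gene as overcome if its line is above 10% in both seasons, and as effective if it stays at or below 10%. Where the years disagree or a line sits close to the boundary, sow it outside again before deciding. Clear failures need no further confirmation.

State that the results describe your county's spore sample. A pooled sample can miss rare races, and dwarf bunt would need its own test.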